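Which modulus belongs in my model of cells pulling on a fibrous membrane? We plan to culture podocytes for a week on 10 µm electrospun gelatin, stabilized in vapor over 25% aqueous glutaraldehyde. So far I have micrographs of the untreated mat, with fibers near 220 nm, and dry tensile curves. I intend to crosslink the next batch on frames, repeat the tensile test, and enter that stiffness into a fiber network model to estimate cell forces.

First make sure you will still have a fiber network. Humidity in that chamber can weld bare gelatin into a sheet, which would invalidate your model, and gentler crosslinking costs you stability.

Electrospin about 175 µm of polyvinylpyrrolidone (PVP), then deposit your gelatin over it. Keep the pair desiccated, and give them 90 minutes over your glutaraldehyde at room temperature, sealed inside a chamber in a fume hood. The PVP turns into a film and seems to take up the moisture, leaving the gelatin fibers distinct. Mount the stack dry, dissolve the backing by immersion, quench in 2 M glycine for four hours, wash twice with buffered saline, and equilibrate in medium.

Only then should you measure the modulus, with the specimen still wet. Testing the dry stack can overstate culture stiffness by four or more orders of magnitude, and your force estimates would inherit that error.

How much the backing helps is not established. Check around 100 fiber diameters before and after crosslinking, alongside unbacked gelatin, before trusting the model's geometry.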